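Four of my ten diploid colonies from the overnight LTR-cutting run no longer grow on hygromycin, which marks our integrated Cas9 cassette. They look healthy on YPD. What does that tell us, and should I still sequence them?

Those four have most likely lost the Cas9 cassette, and yes, I'd sequence them. The cutting itself probably caused the loss, so they may well carry other alterations. If it was on only one homolog, a break at an LTR between it and the centromere could remove it through loss of heterozygosity or an unbalanced translocation. A deletion between flanking repeats or loss of the whole chromosome would do the same. Diploids tolerate many such changes, so healthy growth doesn't mean an unchanged genome. Losing Cas9 also stops the cutting, which gives those cells an advantage during induction.

First, restreak them from YPD and retest single colonies on hygromycin, usually 200 to 300 µg/mL, beside the parent. Run PCRs for Cas9, the marker and a control gene such as ACT1. If both cassette products are missing, the loss is real. If Cas9 remains, the marker alone may be damaged or deleted, and the clone may still cut. An empty-site band tells you little, because a heterozygous parent gives one too. Also replica plate about 100 uninduced parental colonies onto hygromycin, since sensitive ones would mean the stock was already mixed or unstable.

Sequence all ten with the parent if you can. Long reads at about 40 to 60 times coverage are best for junctions in repeats, while short reads at 30 times will do for copy number. Include the cassette in your reference. Normal depth around a missing cassette suggests copying from the homolog, half depth over a segment indicates a deletion or unbalanced translocation, and half depth throughout indicates monosomy. Tally the event that removed Cas9 separately, because it was selected. Identical breakpoints could also mean siblings from the overnight culture, so don't treat four in ten as an event rate.

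Freeze them now. Clones without Cas9 are useful for phenotyping because leaky cutting has stopped, but they'll need it reintroduced for another round. If you want to retain it next time, try inducing for only two to four hours. That allows less selection for loss and may give about as many alterations per clone, though check with your guide. You can also keep hygromycin on during recovery, accepting that you'll exclude some rearrangements of that arm.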